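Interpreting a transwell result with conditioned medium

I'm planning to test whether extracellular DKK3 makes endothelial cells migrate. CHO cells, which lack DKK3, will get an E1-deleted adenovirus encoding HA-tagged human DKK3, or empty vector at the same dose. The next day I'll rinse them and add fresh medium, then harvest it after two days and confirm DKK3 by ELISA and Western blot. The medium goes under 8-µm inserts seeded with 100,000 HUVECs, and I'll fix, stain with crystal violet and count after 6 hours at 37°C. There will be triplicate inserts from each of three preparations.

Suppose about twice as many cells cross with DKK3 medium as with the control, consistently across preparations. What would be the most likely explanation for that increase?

The first thing I'd consider is adenovirus carrying over and making the HUVECs express DKK3 themselves. For that to double migration, a substantial share of them would have to be transduced, make the protein and respond within six hours. An E1-deleted vector won't propagate in CHO cells, your rinse removes most of the inoculum, and expression is only getting started over that interval. Any DKK3 made this way should be tiny beside two days of CHO secretion, and responses to the particles themselves are matched by the empty vector.

Overexpression could also change what else the CHO cells secrete or consume. That isn't excluded, but it would require a substantial change in another factor active on human endothelium, whereas DKK3 is the confirmed, intended difference between the media. Extra proliferation is less plausible still, since HUVECs take roughly a day or more to double.

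The most likely explanation is therefore that secreted DKK3 in the medium stimulates HUVEC migration. This layout doesn't distinguish chemotaxis from generally increased motility, but either answers your question. If you later want to establish that DKK3 itself is the active component, anti-HA depletion should remove the increase while mock depletion leaves it intact.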